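Why might asking two questions reveal less than asking one? When a visible hand and a rubber one are brushed together, people can own both and feel touch on both. A wrong-sided rubber hand weakens ownership but largely spares touch, so averaging the two ratings blunts the effect. Any unmoved ingredient does this to a score.

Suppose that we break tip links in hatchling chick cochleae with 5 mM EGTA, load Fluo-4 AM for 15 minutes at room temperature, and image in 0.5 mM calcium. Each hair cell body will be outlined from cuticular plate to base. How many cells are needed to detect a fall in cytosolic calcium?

The outline pools regions that need not respond alike, and any that hold steady will shrink the difference on which sample size depends. The basal cytoplasm corresponds to ownership. The touch rating corresponds to bright apical puncta, probably dye trapped in organelles, which persist after tip links break. If they supply half the control signal, a true ratio of 0.5 reads as 0.75. At equal scatter, we would need four times as many cells, and would still understate the fall.

Measure only the lower half of the soma, since even brief, cool loading leaves puncta above. Reslice stacks along each cell's axis, and box from halfway down to just inside the basal pole. Expect fluorescence to halve, with controls varying by a third of their mean. That calls for about eight independent cells per group, so sample more, across several birds, because neighbours are not independent.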